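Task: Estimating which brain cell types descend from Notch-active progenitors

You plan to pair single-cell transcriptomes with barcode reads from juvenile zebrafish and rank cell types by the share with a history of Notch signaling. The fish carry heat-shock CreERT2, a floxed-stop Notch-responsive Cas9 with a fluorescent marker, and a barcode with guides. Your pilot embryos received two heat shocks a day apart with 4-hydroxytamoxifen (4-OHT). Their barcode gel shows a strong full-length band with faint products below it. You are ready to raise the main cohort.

Two shocks a day apart provide only two short periods of CreERT2 expression. Most cells probably never lose the stop cassette, so their barcodes stay intact whatever Notch does. Your ranking would count these cells as negative and could reflect differences in recombination. A third isolated shock is unlikely to help much.

Induce the main cohort with many short pulses in continuous drug. This can lift brain editing from about a fifth to about four fifths without an evident survival cost.

1. Give a 35-minute shock at 37°C at 8 hours post-fertilization (hpf).
2. Keep the embryos in 10 µM 4-OHT overnight at 28.5°C.
3. At 24 hpf, load one barcode carrier per PCR tube in 100 µl of embryo medium containing 10 µM 4-OHT.
4. Switch off the thermocycler's lid heating and program 16 repeats of 37°C for 25 minutes and 28.5°C for 45 minutes. Allow about 19 hours.
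5. Supply fresh 4-OHT after the fourth repeat.
6. At about 48 hpf, return the embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C.
7. Wash them and raise those with Cas9 fluorescence.

Verify the induction before paying for single-cell libraries, because the expected yields rest on very little material from one system. At three days, amplify barcodes from heads, check for shifted bands, and sequence. Include single-shock siblings and siblings cycled without drug, the latter of which should be unedited. Count survivors through day six. Test specificity by inhibiting Notch for the whole induction, since a short early block may have no effect.

Track fluorescence to estimate the period your ranking covers, as it may fade within four or five days. Cycling enlarges deletions, so preserve short amplicons and report the unmappable share, which may be around a fifth. Score cells as edited or unedited, and do not treat matching edits as proof of a clone, since they also arise independently.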